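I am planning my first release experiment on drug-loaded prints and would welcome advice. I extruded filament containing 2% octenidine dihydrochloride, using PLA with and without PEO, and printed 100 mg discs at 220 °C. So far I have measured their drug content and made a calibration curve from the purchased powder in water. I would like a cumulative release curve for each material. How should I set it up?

Base the experiment on heated drug, because your purchased powder may no longer represent what is in the discs. After printing, octenidine can remain potent but dissolve so poorly that water misses nearly all the releasable amount.

1. Expose some powder to your extrusion conditions, then to 220 °C for five minutes. Compare its water solubility with untreated powder, as this change has not been widely confirmed.
2. Dissolve 20 g Tween 20 in 980 g water, and measure the heated powder's solubility there at 37 °C.
3. Allow threefold dissolving capacity. For your nominal 2 mg load, 20 mL suffices if solubility reaches 0.3 mg/mL. Otherwise, use more.
4. Shake at 37 °C for a week, exchanging 1 mL for warm medium at each sampling. Run water and culture medium alongside.
5. Recalibrate at 280 nm in every medium, with drug-free discs as blanks. Add previously withdrawn drug to the amount in the vessel, then divide by measured content.

Report the Tween curve as releasable drug, since actual delivery to tissue is probably lower.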